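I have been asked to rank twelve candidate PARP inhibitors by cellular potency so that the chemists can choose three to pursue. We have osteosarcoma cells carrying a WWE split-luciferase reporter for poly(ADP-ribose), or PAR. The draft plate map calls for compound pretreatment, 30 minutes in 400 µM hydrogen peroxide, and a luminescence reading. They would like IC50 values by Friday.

Every IC50 depends on the stimulated signal, so I must fix the peroxide first. This reporter brightens from around 12.5 to 50 µM, then loses light. At 400 µM I could be fitting inhibition curves to an already suppressed readout.

That ceiling comes from a single line, so I'll check ours with doublings from about 3 to 200 µM, eight wells each. After 30 minutes I'll switch to medium with 150 µg/mL D-luciferin and read four minutes later. I'll screen on the ascending slope, probably at 25 µM, once a known PARP inhibitor lowers that signal and an inhibitor of the PAR-degrading enzyme PARG raises it.

A compound that merely dims luciferase would also look potent. I'll therefore duplicate the treatments in matched cells whose N-terminal fragment carries the nonbinding R163A WWE domain, calculating mean treated signal over mean vehicle signal within each line. Candidates get ranked if they remove the sensor's rise and leave the mutant steady. Any that pull both lines down get flagged for interference.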